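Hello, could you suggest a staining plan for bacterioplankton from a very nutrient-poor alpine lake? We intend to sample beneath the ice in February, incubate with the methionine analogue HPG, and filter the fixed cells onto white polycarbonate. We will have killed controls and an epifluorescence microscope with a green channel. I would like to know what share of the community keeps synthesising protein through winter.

Use a complete picolyl azide kit with copper protectant. Standard azide finds about half as many active cells in Southern Ocean water, and I would make the same choice for your lake.

Click each wedge in 300 µl containing 10 µM Alexa Fluor 488 picolyl azide and 2:1 CuSO4/protectant (2 mM copper), for 30 minutes in darkness at room temperature. In aged seawater, prior agarose embedding doubles background, while glass lowers it roughly threefold. So click unembedded wedges, dry them face down on slides coated with 3% gelatine, peel, and count against your killed controls.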